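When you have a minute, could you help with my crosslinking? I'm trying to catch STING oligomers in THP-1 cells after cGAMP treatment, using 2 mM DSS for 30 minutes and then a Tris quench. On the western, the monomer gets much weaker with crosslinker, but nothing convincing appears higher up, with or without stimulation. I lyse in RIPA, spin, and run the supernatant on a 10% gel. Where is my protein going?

My best bet is that you're over-crosslinking. At 2 mM, DSS can tie STING and its membrane neighbours into material that either pellets in your spin or never enters a 10% gel, which would explain why stimulation makes no difference. Poor transfer of large species is the next suspect, followed by DSS modifying lysines in your antibody's epitope.

To tell these apart, split one crosslinked lysate and compare the unspun total, supernatant and pellet, each sonicated in sample buffer containing 2% SDS. Load equal cell equivalents beside an uncrosslinked control on a 4 to 12% gradient gel, and transfer it with the wells attached.

- Signal in the pellet or wells means the products are too large or insoluble. Use less DSS and lyse directly in SDS, skipping the spin.
- New high bands in the supernatant mean your gel or transfer was hiding them. Keep the gradient gel and wet transfer to PVDF overnight at 30 V in the cold, with 10% methanol and 0.02% SDS.
- Weak signal everywhere suggests epitope masking, so try an antibody against another region of STING.

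In the same experiment, I'd titrate 0, 0.1, 0.25, 0.5 and 1 mM DSS, with and without cGAMP. Make it fresh in dry DMSO, treat PBS-washed cells for 15 minutes at room temperature, and quench with 50 mM Tris for 15 minutes. Choose a dose that leaves plenty of monomer. STING is already a dimer at rest, so a band around 75 kDa doesn't demonstrate activation. You want cGAMP-dependent species at roughly 150 kDa and above.

Harvest about an hour after delivering cGAMP, since activated STING is subsequently degraded, and check phospho-STING or phospho-TBK1 in an uncrosslinked aliquot to confirm that stimulation worked.

If you still get only smears, drop the DSS and run a 1% digitonin extract on blue native PAGE. Nonreducing SDS-PAGE can also reveal disulfide-linked STING species, with 20 mM N-ethylmaleimide included during lysis.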